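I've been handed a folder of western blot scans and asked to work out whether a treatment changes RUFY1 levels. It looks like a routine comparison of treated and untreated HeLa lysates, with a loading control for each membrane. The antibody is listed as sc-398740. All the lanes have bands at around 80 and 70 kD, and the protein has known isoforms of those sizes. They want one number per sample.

My instinct is to add the bands, but size doesn't establish identity. With this antibody in HeLa, knocking down RUFY1 leaves the 70 kD band standing, so counting it would add unrelated signal and flatten any change. I'll take the 80 kD band only, subtract background sampled away from the lower band, normalize to loading and divide by the same blot's untreated mean. My number describes the long isoform, and I'll say so instead of calling it total. The evidence is limited, so I'll also request a knockdown lane.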